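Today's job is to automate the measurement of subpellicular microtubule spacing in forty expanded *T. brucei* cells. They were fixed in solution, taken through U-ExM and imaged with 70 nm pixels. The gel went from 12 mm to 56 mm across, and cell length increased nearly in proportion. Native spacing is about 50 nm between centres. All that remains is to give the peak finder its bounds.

Arithmetic suggests about 235 nm, yet I should expect nearer 300 nm. The corset can appear sixfold enlarged while the gel and cell length indicate roughly 4.7-fold, so tight calculated bounds would miss it. Since that figure is not established across protocols, I will measure it here. I will Fourier-transform about ten flat corset patches, search 0.8–2 times the prediction, and confirm that the strongest band alone rebuilds the stripes. My bounds will surround the measured mean and cover the variation between patches. Any other structure gets its own search.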